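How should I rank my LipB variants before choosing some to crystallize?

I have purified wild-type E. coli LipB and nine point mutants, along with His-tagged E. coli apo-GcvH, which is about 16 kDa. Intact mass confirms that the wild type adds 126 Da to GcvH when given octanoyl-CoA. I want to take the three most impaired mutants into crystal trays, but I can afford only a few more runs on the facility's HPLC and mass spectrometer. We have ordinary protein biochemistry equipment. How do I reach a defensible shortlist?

Rank them by time courses on ordinary 12% SDS-PAGE, where octanoylated GcvH forms a distinct band below the apo protein. A gain of under 1% in mass suggests an invisible upward shift, but small acidic proteins bind SDS poorly, and mass predicts their mobility badly. The cause of this particular shift is unproven. Its direction matters most here, because taking the upper band as product would reverse your ranking.

1. For each variant, mix 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Include wild-type and no-enzyme reactions.
2. Take several aliquots during the first half hour and an endpoint at two hours. Quench each directly in SDS loading buffer, to 1× final, and store it at −20 °C.
3. Before running the series, load a mixture of apo-GcvH and your mass-confirmed product. Adjust the load and run length until you have two clean bands.
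4. Run the time courses beside apo and no-enzyme controls. Use these to assign bands, since the ladder can mislead.
5. Measure both GcvH bands within each lane, leaving out LipB, and calculate fraction modified = lower / (upper + lower). The shift is established as a qualitative readout, so calibrate with known mixtures of the two forms.
6. Rank the variants by how quickly that fraction rises at early times. Endpoints alone can hide a defect, because a slow enzyme may catch up.
7. Spend your facility runs on the shortlist and any close calls. Quench separate aliquots in 0.1% trifluoroacetic acid, run C18 HPLC with an acetonitrile gradient, and integrate at 220 nm. Apo-GcvH elutes before the product.

If you later report kinetic constants alongside the structures, obtain them by HPLC.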